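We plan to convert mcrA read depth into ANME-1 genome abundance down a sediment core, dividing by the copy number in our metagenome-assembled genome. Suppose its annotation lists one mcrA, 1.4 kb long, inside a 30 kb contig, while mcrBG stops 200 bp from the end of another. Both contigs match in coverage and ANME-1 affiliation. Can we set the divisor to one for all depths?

Most people would ask whether that mcrA was binned into the wrong genome, but matching coverage and affiliation argue against it. I am more interested in how the divisor is obtained, by a single method with its own requirements for recognising a target. Copies that fail those requirements drop out unannounced. In the cattle bacterium Mycoplasma bovirhinis, primers designed for the reference parC gene miss a divergent second version, and the clean result from the first makes the job look finished.

Your gene caller may likewise have reported one mcrA and passed over a piece of another in those last 200 bp. Reads from two similar copies would then be divided by one, inflating abundance up to about twofold.

In ANME-1, an isolated 1.4 kb mcrA can be a shortened duplicate, with only an unannotated remnant of the operon copy assembled. Before fixing the divisor, search those 200 bp against full-length McrA in six frames, using nucleotide alignment if the remnant is tiny. See whether XerC/XerD-type integrases flank the listed gene. If both signs are present and reads support the junctions, work with two probable copies, and confirm the arrangement by PCR or long reads.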